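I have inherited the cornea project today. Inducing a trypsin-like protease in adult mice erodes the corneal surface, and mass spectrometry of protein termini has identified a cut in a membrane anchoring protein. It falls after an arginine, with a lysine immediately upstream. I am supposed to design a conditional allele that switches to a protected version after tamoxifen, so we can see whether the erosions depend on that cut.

My instinct is to remove the lysine too, since rebuilding a conditional allele is slow. But that might add hardly any resistance and turn my switch into an inducible knockout. I could not tell its erosions from the protease's. I will change only the mapped arginine, to glutamine, which is uncharged and similarly bulky.

What would convince me that it works? Expression, membrane staining and dimerization can all survive a serious loss of function. I need switched homozygotes without protease induction, next to wild types and matched deletions of substrate and protease. I will record survival, corneal histology and fluorescein uptake. If mine mirror the substrate deletion, the allele is unusable. If they mirror the protease deletion, normal processing probably matters.

Then I will induce the protease and measure cut and intact protein in the cornea itself. The lysine stays unless plenty is still being cut. Rescue must be read before switching alone causes trouble.

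The basis for all this is one protein, so I cannot assume that glutamine is harmless.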